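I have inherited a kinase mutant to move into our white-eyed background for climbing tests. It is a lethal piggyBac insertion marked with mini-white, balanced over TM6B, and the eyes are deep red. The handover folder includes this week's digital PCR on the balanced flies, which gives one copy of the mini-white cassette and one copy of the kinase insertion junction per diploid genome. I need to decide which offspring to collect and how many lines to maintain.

I should keep one line and collect pigmented virgins in the normal way. After the first cross I will take daughters without TM6B, mate them to recipient males, and repeat for at least six generations so that recombination replaces the old background.

The deep red would worry me in an uncharacterised stock. A dark insertion elsewhere on the chromosome can conceal a pale intended allele until crossing over separates them. Each can kill homozygotes, and the wrong derivative can even have extra target mRNA, so neither lethality nor altered expression identifies the mutant. In that situation I would breed every shade separately and test each for the junction before choosing.

However, the folder gives one cassette and one kinase junction per genome. The kinase insertion therefore accounts for the only marker present, and there is no other element for me to follow by accident. Red is simply the colour this site produces. Parallel lines would add work without answering anything, so I will pool carriers and test their climbing against white-eyed siblings of matching age and sex.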